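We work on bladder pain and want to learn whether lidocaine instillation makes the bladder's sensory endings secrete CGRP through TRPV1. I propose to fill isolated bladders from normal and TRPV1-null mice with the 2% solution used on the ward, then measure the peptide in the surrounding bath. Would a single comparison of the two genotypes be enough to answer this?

That comparison could wrongly clear TRPV1. In mouse sciatic nerve, knockouts lose most of their CGRP release at 10 mM lidocaine, yet look normal at 30 mM, where release no longer needs the channel. Wild-type release also falls, and whatever lies behind that fall, the higher concentration fails to distinguish the genotypes. Your solution is about 70 mM, though bladder may have a different useful range. Test both genotypes at several concentrations, say 3, 10, 30 and 70 mM, using fresh bladders and subtracting baselines. Adopt the concentration that separates them best.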